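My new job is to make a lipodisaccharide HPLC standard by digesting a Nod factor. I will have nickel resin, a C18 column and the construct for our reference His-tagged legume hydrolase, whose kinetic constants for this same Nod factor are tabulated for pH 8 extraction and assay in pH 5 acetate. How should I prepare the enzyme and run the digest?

The obvious choice is the customary recipe, and inherited conditions can make a capable enzyme seem inert if they fall outside its working range. A related chitinase cuts chitin oligomers that way while leaving Nod factors apparently untouched. It cleaves them after pH 7.5 extraction, immediate glycerol and neutralisation, and fresh, undialysed dilution into pH 7 buffer.

For that to catch me, the recipe would have to be unsuitable for my enzyme acting on my substrate. But those kinetic constants describe exactly this pair under that recipe. I am not leaning on a chitin control or on a relative's behaviour.

I'll extract at pH 8, purify as usual and digest at pH 5. Then I'll extract with an equal volume of butanol, separate on C18 and confirm the product by mass spectrometry.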